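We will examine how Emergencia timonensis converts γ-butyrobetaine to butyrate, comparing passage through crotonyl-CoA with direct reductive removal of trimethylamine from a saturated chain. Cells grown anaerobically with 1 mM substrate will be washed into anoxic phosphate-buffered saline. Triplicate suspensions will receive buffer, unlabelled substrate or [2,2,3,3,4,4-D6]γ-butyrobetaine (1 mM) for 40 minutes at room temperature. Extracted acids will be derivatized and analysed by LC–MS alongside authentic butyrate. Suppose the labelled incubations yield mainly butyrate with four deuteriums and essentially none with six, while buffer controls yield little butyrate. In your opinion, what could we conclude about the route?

The two routes predict different masses. Direct reductive removal of trimethylamine leaves all six carbon–deuterium bonds intact, giving D6 butyrate. Passage through crotonyl-CoA removes one deuterium each from C2 and C3, and reduction with solvent-derived hydrogen then gives D4.

The obvious worry is that exchange of both C2 deuteriums would also give D4. To explain your result, it would have to be nearly complete within 40 minutes, requiring a half-time of roughly ten minutes or less. Free carboxylates barely exchange at neutral pH and room temperature. CoA thioesters are more acidic, but their uncatalysed exchange still takes days at the very least, probably much longer, and each molecule spends only a fraction of the incubation as a thioester. That is too slow by orders of magnitude. Ordinary mild derivatization is also unlikely to strip both positions. Enzymes can exchange faster, but they usually remove one alpha hydrogen stereospecifically, which would give D5.

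A subtler possibility is that D6 butyryl-CoA forms directly and then equilibrates with crotonyl-CoA through a dehydrogenase. This could give D4, but almost every molecule would have to make that detour before release. In anoxic cells with net flow towards butyrate, I would expect some D6 to escape, so its virtual absence makes this the less likely explanation. Endogenous butyrate cannot account for a product four mass units heavier, and your buffer controls show little of it anyway.

I would conclude that the result supports an unsaturated intermediate, as expected for the crotonyl-CoA route, and argues strongly against direct reductive removal as the main pathway. The mass alone does not locate the deuteriums or identify the CoA ester, so that assignment needs detection of crotonyl-CoA or enzyme reconstitution. Carrying labelled butyrate through the same incubation and workup would be a simple check on downstream label loss.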